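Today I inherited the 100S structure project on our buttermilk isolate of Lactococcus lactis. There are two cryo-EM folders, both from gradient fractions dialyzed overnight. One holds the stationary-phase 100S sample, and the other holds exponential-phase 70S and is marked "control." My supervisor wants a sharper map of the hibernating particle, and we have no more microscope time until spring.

A ribosome that sediments at 70S can already carry a complete dimer of long-form hibernation promoting factor (HPF). Its free binding domain probably picks up a vacant ribosome later, so my "control" folder may be full of usable 100S particles. Skipping it would waste them, and treating it as background would explain them away.

I'll start by marking dimers (D) and monomers (M) in images from each folder. The ratio 2D/(2D+M) tells me what share of ribosomes is paired in the ice, though not in the cells. If the picker miscenters my marked pairs and classification retains singles, I'll pick by hand.

Once I see a reproducible 30S–30S interface, I'll classify all dimers together, keeping folder labels and allowing several conformations. If the labels mix, I'll merge the sets. Then I'll refine one subunit inside a soft mask, since flexibility smears the whole pair.

I don't know when pairing happens, but a second gradient on the dialyzed 70S could show whether it precedes freezing. For a truly dimer-free sample, I'll request an HPF deletion strain.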